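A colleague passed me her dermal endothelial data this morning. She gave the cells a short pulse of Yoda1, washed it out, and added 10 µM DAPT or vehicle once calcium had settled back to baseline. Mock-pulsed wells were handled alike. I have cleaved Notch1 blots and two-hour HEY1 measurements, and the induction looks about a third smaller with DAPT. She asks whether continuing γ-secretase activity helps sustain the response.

Losing a third of a Yoda1 response makes me pause. When DAPT is present during stimulation, it can trim calcium entry by a similar amount, and I would want calcium measured with the drug and a comparison with GI254023X.

But her DAPT went in after the agonist was gone and calcium had recovered. Both groups had already received the same calcium signal, and the drug cannot have reduced an influx that was over. I can analyse this in the normal way.

I'll scale every value to the mock-pulsed vehicle wells, then take pulsed minus mock-pulsed expression within each treatment. The share lost is 1 − (DAPT difference / vehicle difference). I'll work that out per biological replicate, attach a confidence interval, and check that cleaved Notch1 fell on the blots.

If the reduction holds up, I'll tell her it supports a role for continuing γ-secretase activity. The number covers only activity after the drug was added, since Notch1 cleaved earlier could still drive transcription. That suits the question she asked.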